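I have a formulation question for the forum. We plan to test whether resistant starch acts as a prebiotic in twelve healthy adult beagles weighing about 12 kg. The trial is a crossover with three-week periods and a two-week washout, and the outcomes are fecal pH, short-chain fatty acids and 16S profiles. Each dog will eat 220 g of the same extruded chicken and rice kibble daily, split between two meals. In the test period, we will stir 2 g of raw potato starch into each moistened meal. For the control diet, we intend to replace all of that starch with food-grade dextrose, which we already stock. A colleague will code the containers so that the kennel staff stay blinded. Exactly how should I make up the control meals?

Swapping in a digestible carbohydrate assumes that it disappears before the colon and changes little else about the meal. Digestible corn starch is the usual choice, so we should see whether dextrose behaves differently in any way that matters here.

Could it reach the colon or loosen the stools? We are giving 2 g per meal to a 12 kg dog, and 2 ÷ 12 is about 0.17 g/kg. A healthy small intestine will readily absorb that, alongside the much larger glucose load from the kibble.

Could we unbalance the diets? Dextrose supplies more usable energy than resistant starch, but at most about 4 g × 4 kcal/g = 16 kcal daily. Assuming a typical kibble, we are feeding 220 g × 3.5 kcal/g = 770 kcal, so that is 16 ÷ 770, or about 2%. The powders also differ in moisture, but only by a fraction of a gram daily. Neither needs correcting, and any resistant starch in the kibble is common to both periods.

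Might sweetness change intake? Dogs can taste sugar, but the ration is fixed, so they cannot eat more. As for blinding, dextrose dissolves while raw starch does not, so staff might notice a difference, although both are white powders and little should show once stirred through wet kibble.

Finally, we have to moisten both diets identically, and the water must suit the starch. Raw potato starch loses its resistance as it gelatinizes, beginning near 60 °C, so hot water could erase the contrast we are testing.

So we keep the plan and replace the starch gram for gram. For each control meal, we weigh 220 ÷ 2 = 110 g of kibble, moisten it with the same volume of room-temperature water as the test meals, and stir in 2 g of dextrose from the coded container just before serving. We can be very confident that this control will have no appreciable effect on fecal pH, short-chain fatty acids or 16S profiles.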